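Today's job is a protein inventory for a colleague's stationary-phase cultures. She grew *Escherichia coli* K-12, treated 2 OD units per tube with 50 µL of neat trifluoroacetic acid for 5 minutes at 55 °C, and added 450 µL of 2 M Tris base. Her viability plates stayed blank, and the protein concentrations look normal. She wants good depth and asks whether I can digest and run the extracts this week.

Is there any reason to extract again? Short acid lysis can lose most peptide identifications in *Staphylococcus aureus*, with no hint from plating or protein yield. For that organism, or an untested one, I would want a comparison with bead-beating first.

These cells are ordinary laboratory *E. coli*, however, for which this exact treatment gives depth on a par with mechanical disruption. The concern does not apply. I will reduce, alkylate and digest her extracts as usual, inject equal peptide amounts and tell her that this week is fine.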